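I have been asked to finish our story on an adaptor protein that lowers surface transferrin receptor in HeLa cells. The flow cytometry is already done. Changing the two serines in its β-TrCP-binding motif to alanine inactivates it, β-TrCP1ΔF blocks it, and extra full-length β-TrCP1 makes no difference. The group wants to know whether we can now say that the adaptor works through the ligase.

So far I can claim only motif dependence. Mutation destroys the site and ΔF covers it, so either could exclude another partner. Full-length receptor might simply let go sooner.

I will knock out both β-TrCP paralogs and compare adaptor and mutant there, each relative to empty vector. If the adaptor falls to the mutant's level and receptor add-back restores it, the ligase is needed. Surviving siRNA would not prove independence. Laboratories disagree even about the precedent, HIV-1 Vpu countering tetherin, so I must check our own cells.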